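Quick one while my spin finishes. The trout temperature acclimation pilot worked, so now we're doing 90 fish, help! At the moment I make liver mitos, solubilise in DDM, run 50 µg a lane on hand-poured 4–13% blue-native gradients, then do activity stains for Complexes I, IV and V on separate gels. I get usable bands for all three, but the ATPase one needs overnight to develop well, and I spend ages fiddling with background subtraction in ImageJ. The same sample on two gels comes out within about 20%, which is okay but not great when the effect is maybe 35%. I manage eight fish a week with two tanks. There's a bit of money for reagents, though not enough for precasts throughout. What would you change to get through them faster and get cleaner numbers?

I'd switch to 96-well kinetic assays, which should finish this in a few weeks with roughly 10% repeatability.

1. Freeze mitochondrial aliquots at −80 °C and freeze-thaw them identically.
2. Measure Complex I as rotenone-sensitive NADH oxidation with decylubiquinone (340 nm), IV as reduced cytochrome c oxidation (550 nm), and V as oligomycin-sensitive ATPase coupled to pyruvate kinase and lactate dehydrogenase (340 nm).
3. Check linearity over 1–10 µg, then run triplicates at one fixed temperature.
4. Randomise groups across plates, each with a pooled reference.
5. Report per protein and per citrate synthase, which can itself shift with acclimation.

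Keep gels for checking assembly in about six fish per group. Use high-resolution clear native for IV and V, since Coomassie adds background and can sometimes split F1 from Fo. A brief ammonium sulphide dip (fume hood) darkens faint ATPase bands. Without a plate reader, use cuvettes, or normalise every gel to that pooled reference.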